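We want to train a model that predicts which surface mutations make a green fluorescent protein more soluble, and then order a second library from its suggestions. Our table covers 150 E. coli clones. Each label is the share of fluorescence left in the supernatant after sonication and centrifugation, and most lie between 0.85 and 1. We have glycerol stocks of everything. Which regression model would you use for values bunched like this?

Your labels crowd the ceiling, and they all came from sonicated cells. A mutant can aggregate yet remain fluorescent, and sonication can shift those aggregates into the supernatant. A model trained on these numbers could therefore recommend mutations that do nothing for solubility.

Check the labels first, since the bias is of unknown size and labs report conflicting experiences. Regrow a varied subset under identical conditions with mEGFP and empty vector, and split each culture. Sonicate half. Give the other half only B-PER, 4 mL per gram of wet cells, with 15 minutes of gentle rocking at room temperature. Spin both harder than 20,000 × g for 10 minutes. Measure background-corrected fluorescence in the supernatant (S) and an equal-volume pellet suspension (P), staying within the linear range, and compute S/(S + P).

If mEGFP extracts completely under both treatments while some mutants fall with detergent, relabel the whole library by detergent extraction. Then start with a simple regularized regression, using replicate cultures to establish which differences are too small to learn from.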